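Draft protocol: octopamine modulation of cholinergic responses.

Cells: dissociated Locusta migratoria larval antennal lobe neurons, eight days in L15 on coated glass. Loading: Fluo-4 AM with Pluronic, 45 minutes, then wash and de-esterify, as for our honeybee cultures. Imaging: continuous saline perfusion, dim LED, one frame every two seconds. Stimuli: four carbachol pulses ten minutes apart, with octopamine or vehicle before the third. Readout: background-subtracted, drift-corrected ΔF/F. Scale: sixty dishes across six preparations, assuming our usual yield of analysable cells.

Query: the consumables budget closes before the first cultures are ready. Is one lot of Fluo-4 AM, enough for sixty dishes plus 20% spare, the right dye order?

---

Is the quantity enough? Seventy-two dishes at one millilitre and five micromolar need about 0.4 milligrams. That is an ordinary order, and dry, frozen aliquots will keep. Will bleaching matter? Forty minutes gives about 1,200 dim frames, which seems tolerable. Desensitisation is covered by the spacing and vehicle controls.

How long must the dye stay inside? De-esterification plus recording takes about an hour. Insect cells can export anionic dyes, and perfusion carries away whatever leaves. If the retention half-life were twenty minutes, only an eighth would remain by the last pulse. Drift correction cannot restore that signal, and the important pulses come last.

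Can I assume a bright start, then? Only the honeybee cultures support that. Loading is a race between ester cleavage and export, and both can differ between species. AM dyes can be awkward in locust neurons. Dissociation removes the sheath as a barrier, but it does not fix weak cleavage or fast export. The spare covers a yield loss of only one sixth, while poor loading could cost most cells in every dish. More of the same dye would help little.

What would improve the odds? Cal-520 AM uses the same optics and generally gives better retention and signal over background. Probenecid might help Fluo-4, but it adds another drug to a modulation experiment.

I would not commit the budget to Fluo-4 alone. I cannot say it will fail, but the risk is substantial and you cannot reorder. Buy Cal-520 AM as the main dye for all sixty dishes plus spare. Then check loading and four-pulse retention on the first culture, alongside a little Fluo-4 from your honeybee work.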